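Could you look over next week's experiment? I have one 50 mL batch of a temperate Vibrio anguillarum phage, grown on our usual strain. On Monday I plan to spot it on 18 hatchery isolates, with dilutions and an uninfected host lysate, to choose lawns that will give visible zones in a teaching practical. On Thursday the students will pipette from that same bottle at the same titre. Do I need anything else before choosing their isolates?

Go ahead with Monday's screen as planned. Growing these phages on a different strain can change their spot range severalfold, so a second propagation host matters when you want to describe the phage in general or predict stocks made on other strains. Your students will use the very bottle you are screening, which makes its own profile the one you need. Spot 10 μL on triplicate lawns, keep your controls, and call zones without plaques inhibition. Then give the class the isolates that show consistent zones with your batch and none with the uninfected lysate.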